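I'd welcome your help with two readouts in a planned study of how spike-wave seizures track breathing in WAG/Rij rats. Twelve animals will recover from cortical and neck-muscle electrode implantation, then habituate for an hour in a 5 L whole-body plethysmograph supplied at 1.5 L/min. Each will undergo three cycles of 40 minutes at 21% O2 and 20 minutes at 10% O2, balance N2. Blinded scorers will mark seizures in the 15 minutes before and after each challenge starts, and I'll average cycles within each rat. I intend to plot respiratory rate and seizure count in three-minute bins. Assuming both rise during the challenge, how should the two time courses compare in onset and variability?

Expect the two to rise at about the same time, within the first one or two bins after the switch, with seizures starting in the same bin as breathing or about one later. Respiratory rate should give a fairly smooth, consistent curve, while seizure counts will be much more ragged across bins and rats.

The chamber sets the pace of onset. Five litres supplied at 1.5 L/min has a time constant of roughly 3.3 minutes, so with good mixing oxygen will be near 14.5% at three minutes, 12% at six and 10.5% at ten. The carotid bodies respond within seconds, so breathing should follow that decline and level off, or ease a little, late in the window. Overbreathing lowers arterial CO2 within tens of seconds to a minute or so, and the resulting alkalosis favours spike-wave discharges. That delay is mostly too short for three-minute bins to resolve.

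Might low oxygen or carotid body input provoke the seizures directly? Either would follow the same gas wash-in, so the expected comparison is unchanged. The distinction would matter for a claim that falling CO2 is the cause, which requires adding CO2 during hypoxia, but it does not affect a description of how seizures track breathing.

The difference in variability comes largely from counting. Each bin contains several hundred breaths but probably only a few seizures. At roughly two seizures per bin, chance alone gives a standard deviation around 70% of the mean, or 40% after averaging three cycles. Seizures also cluster, favour quiet wakefulness and drowsiness, and differ in baseline frequency between rats. Sniffing and movement add noise to respiratory rate, but proportionally much less.

Plot both on a shared time axis with the rat as the unit. The breathing response should be visible in nearly every animal, whereas seizure onset will be clearest in the mean of all twelve.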